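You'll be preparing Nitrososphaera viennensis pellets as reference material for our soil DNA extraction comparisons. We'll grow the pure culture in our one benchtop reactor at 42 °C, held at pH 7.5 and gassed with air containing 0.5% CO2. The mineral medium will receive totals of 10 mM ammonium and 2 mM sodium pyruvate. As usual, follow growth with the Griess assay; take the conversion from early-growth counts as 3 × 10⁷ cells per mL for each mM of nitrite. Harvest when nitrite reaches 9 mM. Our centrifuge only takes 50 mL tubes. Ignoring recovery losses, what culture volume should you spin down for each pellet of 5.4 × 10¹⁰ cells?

At 9 mM nitrite, your conversion predicts 2.7 × 10⁸ cells per mL, so 5.4 × 10¹⁰ cells corresponds to 200 mL. The tube size is no obstacle, since you can spin four 50 mL portions and combine them. What matters is whether a conversion measured in early growth still describes the culture at harvest.

Several possible differences are covered. Ammonia oxidation produces acid, but the reactor holds the pH. The gas continuously supplies oxygen and inorganic carbon, and 10 mM ammonium is enough to reach 9 mM nitrite provided little is stripped as ammonia. Pyruvate serves this organism mainly as a peroxide scavenger, so it should not add a separate heterotrophic crop of cells. Evaporation or dilution by base changes cells and nitrite together, and the Griess assay only needs its usual dilution into range.

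The culture does, however, change its own conditions. By harvest, the cells have used about 90% of their ammonium, consumed some of their peroxide protection and been exposed to far more nitrite than the cells used for calibration. Nitrite records cumulative ammonia oxidation, including any that supports maintenance rather than division. It also stays in the liquid when the cells that made it lyse or attach to the reactor walls. These effects would mostly leave fewer suspended cells per mM of nitrite than the early counts predict. I can't tell how large the shortfall would be in your reactor, and it may be small, but nothing in the plan would reveal it. For reference material, it would carry straight into your results as apparently poor DNA extraction efficiency.

Plan on 200 mL per pellet, but make a direct cell count on the harvested culture before dividing it, and set the final volume to 5.4 × 10¹⁰ divided by the measured cells per mL. Relying on nitrite alone risks pellets that contain fewer cells than their labels state.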